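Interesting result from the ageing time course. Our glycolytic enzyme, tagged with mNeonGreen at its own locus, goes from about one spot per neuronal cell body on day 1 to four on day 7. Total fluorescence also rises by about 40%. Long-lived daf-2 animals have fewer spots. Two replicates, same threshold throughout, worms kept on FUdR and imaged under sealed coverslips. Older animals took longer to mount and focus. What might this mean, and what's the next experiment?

It could be real age-dependent condensation, but my first suspicion is hypoxia on the slide. Glycolytic enzymes in worm neurons, notably PFK-1.1, can cluster within minutes under a coverslip, and your older animals spent longer there. Since daf-2 animals resist hypoxia, their lower count fits either explanation.

Next, I would separate age from mounting time. Image day 1 and day 7 animals, wild type and daf-2, in the same session at 2, 5, 10 and 20 minutes after mounting. Use the same neuron, about 15 animals per group and three independent cohorts, scored blind. Mount only a few at a time and avoid azide, which itself causes energy stress. Include a set kept oxygenated in a gas-permeable or perfused chamber.

If spots accumulate on the slide and disperse when air returns, they are stress-induced. Faster formation in old animals would still be interesting, as it suggests greater sensitivity to energy stress. If old animals have spots from the outset, even when oxygenated, you have a good case for an ageing effect.

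Four other things could contribute:

- A fixed threshold finds more spots in a cell that is 40% brighter. Reanalyse your existing images using contrast against each cell's own cytoplasm, and compare cells of similar brightness. Do this today, and plot counts against the file timestamps too.
- Autofluorescence rises with age and could add both spots and total signal. Image untagged day 7 animals at identical settings, and check whether the spots also appear in the red channel.
- mNeonGreen itself can form foci in worm neuronal cell bodies, weakly even at single copy. Whether it does so in a knock-in or more with age is uncertain, so image the tag alone in the same neurons at similar expression on days 1 and 7.
- FUdR alters proteostasis and stress responses. Repeat the key comparison without it, transferring adults daily while they lay.

If the effect survives, use FRAP to ask what the spots are. Rapid recovery suggests dynamic condensates, whereas little recovery suggests aggregates (of the enzyme or the tag) or protein enclosed in lysosomes, which a lysosomal marker would distinguish. I would then confirm with monomeric EYFP (A206K) at the same locus, avoiding mCherry because it also aggregates, and test whether the daf-2 effect requires daf-16.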